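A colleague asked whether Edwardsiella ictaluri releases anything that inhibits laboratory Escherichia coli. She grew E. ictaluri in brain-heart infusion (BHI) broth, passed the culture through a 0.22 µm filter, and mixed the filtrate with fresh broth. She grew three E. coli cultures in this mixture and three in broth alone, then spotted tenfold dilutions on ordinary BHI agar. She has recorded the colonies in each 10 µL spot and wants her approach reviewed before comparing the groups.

Her choice of agar is sound. Plain BHI becomes a concern when E. ictaluri is the organism being counted. Its isolated cells can fail there, probably because of peroxide, leaving patches instead of colonies, and bovine liver catalase at 100 U/mL is then added to the counting plates. In this experiment, the filter removed the E. ictaluri cells. The colonies are laboratory E. coli, which readily grows from single cells on ordinary BHI. She can keep her plates as they are and analyse the counts in the normal way.

1. Confirm from her records that treated and control cultures began with the same inoculum, were sampled at the same time, and were plated on the same agar batch.
2. Choose a dilution for each culture that has clearly separate colonies, roughly 3 to 30 per spot. Check that neighbouring dilutions differ about tenfold wherever they are countable.
3. Average the replicate spots at that dilution. Multiply by the dilution factor and divide by 0.01 mL to obtain CFU/mL.
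4. Take the log10 of each culture's value. The cultures are the independent replicates, so there are three observations per group, however many spots she made.
5. Subtract the control mean from the treated mean, and report the difference with a 95% confidence interval, using Welch's method. Show the individual values as well, because the groups are small.

A lower count in the treated group would mean that the filtrate mixture supported fewer viable E. coli under these conditions. It would not by itself identify a secreted inhibitor, since spent broth can also differ in nutrients and pH. If she sees a reduction, a control matched for those features is the sensible next experiment. The present comparison can go ahead without replating.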